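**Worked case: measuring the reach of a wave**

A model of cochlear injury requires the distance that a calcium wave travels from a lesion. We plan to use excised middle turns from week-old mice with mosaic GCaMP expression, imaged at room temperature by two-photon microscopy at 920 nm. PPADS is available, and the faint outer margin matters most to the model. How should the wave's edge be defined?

The measurement depends on weak light from a material that has just been disturbed. Such a material may change its own brightness, and a reading taken beforehand cannot correct for that. In gels of silk and tissue matrix, crosslinking reagents lower the matrix's native fluorescence, possibly by oxidising it, and mask part of the rise being measured.

In the cochlea the change happens to run the other way. Damaged epithelium can brighten diffusely without indicator, probably because supporting cells shrink. A simple brightness threshold may therefore put the edge too far out.

Requiring a minute-long transient or sensitivity to PPADS will not help, since indicator-independent brightening has both properties. Define the edge against several indicator-negative littermates, ablated with matching turn, depth, laser power, gain and lesion size. Immunostain for GFP to identify expressing cells, and outline them separately from diffuse patches. For each cell, require a rise of more than three standard deviations above its 30-second baseline, followed by a decline. Place the edge at the farthest such cell whose absolute increase clearly exceeds that of negative tissue at the same distance.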